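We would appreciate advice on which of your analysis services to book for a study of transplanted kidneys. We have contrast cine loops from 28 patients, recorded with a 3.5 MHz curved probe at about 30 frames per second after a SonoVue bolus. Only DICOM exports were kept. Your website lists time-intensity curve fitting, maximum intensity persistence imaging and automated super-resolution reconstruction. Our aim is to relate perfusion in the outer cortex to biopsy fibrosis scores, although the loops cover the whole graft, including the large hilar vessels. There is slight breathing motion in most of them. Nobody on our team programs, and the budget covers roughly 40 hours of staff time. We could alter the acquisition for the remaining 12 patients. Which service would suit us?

Book time-intensity curve fitting. It suits bolus recordings, needs no programming on your side, and gives cortical perfusion measures to compare with fibrosis scores. Maximum intensity persistence makes useful illustrations but is hard to quantify and smears with breathing. Super-resolution is unlikely to be reliable on these loops, because bubbles overlap heavily at bolus concentrations and 30 frames per second limits tracking.

When booking, ask for the following:

- Motion should be corrected first, with out-of-plane frames discarded.
- Two or three outer cortical regions should be drawn at similar depths, blind to biopsy scores, excluding capsule, medulla and large vessels, whose signal would dominate.
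- The DICOM intensities should be linearized, because exports are log-compressed. Supply the scanner model and dynamic range setting.
- Rise time or mean transit time should be chosen beforehand as the main outcome, since timing depends less on dose and gain than peak intensity does. Use rise time if the loops end before washout.

Have three representative loops analyzed first, allowing about four hours, to check for saturation, gain changes and adequate duration. As a planning estimate, 30 to 40 minutes per patient would then leave around ten hours for repeatability checks and statistics. If linearization proves impossible, time to peak is the safest fallback.

For the remaining 12 patients, keep the probe, dose and imaging settings the same so that all 40 can be pooled. Record continuously for two to three minutes from injection, mark the injection time, hold the probe still, and save raw or linear data too. If vessel architecture interests you, add a separate low-concentration recording during a breath hold at the highest available frame rate, as a super-resolution pilot with its own budget and any necessary ethics amendment.

With 40 patients, a rank correlation against fibrosis grade is a sensible main analysis. Collect blood pressure, time since transplant and rejection status too, as each can affect perfusion independently of fibrosis.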